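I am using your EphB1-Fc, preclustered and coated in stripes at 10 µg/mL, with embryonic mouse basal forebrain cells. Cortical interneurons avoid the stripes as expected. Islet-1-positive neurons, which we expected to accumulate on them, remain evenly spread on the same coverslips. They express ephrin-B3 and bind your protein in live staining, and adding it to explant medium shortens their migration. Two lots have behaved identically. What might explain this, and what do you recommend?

Most likely, 10 µg/mL is enough to repel interneurons but too low to stop the Islet-1 neurons, since trapping cells can take more protein. The protein looks fine, given the interneuron avoidance, binding and explant response.

Coat at 50 µg/mL preclustered with 80 µg/mL anti-human IgG, alongside 10 µg/mL with 30 µg/mL antibody. The antibody needn't rise proportionally. Match Fc controls to each in molarity and antibody, fix after two days and score the populations separately. I'd expect Islet-1 neurons to collect on the stronger stripes while interneurons still avoid them. The threshold is uncertain and may vary with lot and surface.

If they stay evenly spread, stain for Src phosphorylated at tyrosine 418. A lower signal on the stripes suggests they detect EphB1 and justifies trying more. Also consider:

1. The cells move too little to collect on the stripes. Plate explants or reaggregates beside the stripes, on laminin, so that migrating cells have to meet a border.
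2. The response needs soluble clusters, perhaps because they must be internalised. Compare uniformly coated with soluble EphB1-Fc. Include unclustered protein, since soluble EphB1-Fc could also shorten migration by blocking endogenous contacts.

Accumulation could also reflect attraction or adhesion, so film every ten minutes overnight, alongside clustered Fc stripes, then stain for Islet-1 and match cells to tracks. Measure speed and time spent stationary. Slowing only on EphB1 supports a stop signal, little movement anywhere means poor motility, and crossing at full speed points to dose or presentation.

If coated protein never works, try EphB1-expressing cells, and use ephrin-B3 knockdown to confirm specificity.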